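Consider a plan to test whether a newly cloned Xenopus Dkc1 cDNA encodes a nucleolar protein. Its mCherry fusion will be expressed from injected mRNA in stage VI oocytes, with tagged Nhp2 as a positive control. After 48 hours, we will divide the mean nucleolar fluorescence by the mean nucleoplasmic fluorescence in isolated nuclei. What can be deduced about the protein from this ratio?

The usual approach reads a ratio no higher than one as nonresidence, which assumes that every resident's fusion accumulates in oocytes. The numerator, however, counts only newly made, tagged protein, and native Dkc1 contributes nothing. Bench experience is that tagged Dkc1, like Nop10, reaches oocyte nuclei without detectable nucleolar enrichment, whereas Nhp2 accumulates. It follows that a sound clone and a defective one can give the same ratio, even with a perfect control. Measure the ratio in embryos instead, where Dkc1 should accumulate, injecting at the one- or two-cell stage and imaging after gastrulation.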